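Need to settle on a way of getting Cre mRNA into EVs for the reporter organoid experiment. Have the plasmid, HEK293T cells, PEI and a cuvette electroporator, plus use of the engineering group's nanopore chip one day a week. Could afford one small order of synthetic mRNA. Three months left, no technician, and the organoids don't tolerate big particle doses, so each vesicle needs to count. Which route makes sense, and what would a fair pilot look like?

I'd use the nanopore chip with your plasmid, keeping PEI as the comparator and fallback. The chip has the best chance of high mRNA loading per vesicle, and one day a week is workable for small doses. PEI scales easily, but usually loads poorly and leaves DNA complexes that co-purify. Skip electroporating isolated EVs, since long mRNA enters inefficiently and aggregates can mimic loading.

Spend the order on capped, polyadenylated, modified Cre mRNA. It provides an RT-qPCR standard and, with a lipid reagent, confirms that your organoids switch.

Allow four weeks for the pilot, with one setup run and three independent comparisons. Use matched HEK293T numbers, the engineers' established chip settings, and about 3 µg PEI per µg DNA. Rinse after pulsing and provisionally collect chip medium from 0 to 12 hours. EV mRNA can peak around 8 hours and fall while particle release is still high, so longer collection can spend your limited dose on poorly loaded vesicles. HEK293T timing may differ, so in the setup run collect and replace medium at 4, 8, 12, 16 and 24 hours, then set the cutoff where further intervals add many particles but few Cre copies. For PEI, which needn't follow that timing, wash thoroughly and collect from 24 to 48 hours. Use the same medium, Benzonase treatment, 100 kDa concentration and SEC for both, then freeze single-use aliquots.

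Measure RNase-protected Cre copies per particle, with DNase and no-RT controls. Dose organoids at your highest tolerated particle number, a third and a tenth of it, and score recombination and viability at three to five days. Include mock EVs and PEI complexes processed without cells. Expose fragments in suspension for a few hours before embedding, since matrix impedes access.

The main trap is that traces of plasmid or Cre protein can also flip the reporter permanently. Pretreating reporter cells with Cre siRNA should suppress mRNA-driven switching and spare protein-driven switching, though you still need the DNA checks to exclude plasmid.

Choose on recombination at a tolerated dose, provided one chip day supplies an experiment. Take PEI if it comes within about twofold with clean controls. If DNA persists or both fail, electroporate the synthetic mRNA into producer cells. If loading is good but switching is poor, try VSV-G coexpression, provided pseudotyped vesicles suit your question.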